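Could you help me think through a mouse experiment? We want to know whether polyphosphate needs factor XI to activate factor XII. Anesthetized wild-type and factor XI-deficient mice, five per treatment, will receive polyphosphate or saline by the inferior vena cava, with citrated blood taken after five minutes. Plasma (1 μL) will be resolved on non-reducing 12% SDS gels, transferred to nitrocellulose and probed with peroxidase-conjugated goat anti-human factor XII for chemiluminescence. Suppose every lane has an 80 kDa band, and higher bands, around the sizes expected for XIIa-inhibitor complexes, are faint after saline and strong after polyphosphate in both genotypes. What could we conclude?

Let's follow factor XII from the circulation to the blot. It starts as an 80 kDa zymogen. Once cleaved to α-XIIa, its chains remain disulfide-linked, so on our non-reducing gel it still runs at 80 kDa. That band therefore tells us little about activation. The active enzyme is then captured by serpins, mainly C1 inhibitor, in covalent complexes that survive SDS and run higher. Zymogen doesn't form these, so they record activation.

Some factor XIIa could stay on polyphosphate or in a clot, be cleared, or be trimmed to β-XIIa. Large complexes also transfer poorly from a 12% gel. These losses make us underestimate activation, but they can't readily create strong bands after polyphosphate.

Could we gain complexes in the tube? Citrate doesn't stop contact activation, so polyphosphate carried over in the blood could keep working. That could affect how much we attribute to the five minutes in the mouse, but activation in a deficient animal's plasma is still activation without factor XI. Collecting into Polybrene and a factor XIIa inhibitor would pin down the timing.

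Finally, our antibody was raised against the human protein and might recognize other mouse proteins. An ordinary cross-reacting protein would be equally strong after saline, though. To fool us, it would have to appear within five minutes of polyphosphate and also run at the expected complex sizes. That is much less likely than recognition of mouse factor XII, which the 80 kDa band supports. Plasma from a treated factor XII-deficient mouse would confirm the identity, but the reading doesn't hinge on it.

We can conclude that polyphosphate triggers factor XII activation without needing factor XI. We can't say that factor XI contributes nothing, since a single time point with strong bands could hide a difference in rate, or that polyphosphate acts alone, since prekallikrein and kininogen are still present.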